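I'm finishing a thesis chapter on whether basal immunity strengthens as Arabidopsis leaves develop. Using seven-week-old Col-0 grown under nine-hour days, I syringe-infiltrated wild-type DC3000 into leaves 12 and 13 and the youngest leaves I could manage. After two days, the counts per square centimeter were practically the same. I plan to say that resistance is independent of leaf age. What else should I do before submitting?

Repeat the assay with an existing coronatine-deficient mutant next to its parent, and make the mutant your main test. For now, claim only equal wild-type growth. Coronatine acts within the leaf and can erase an age difference in counts, most likely by inhibiting salicylic acid defenses.

Use both ages on each plant, confirming with a cyclin B1 reporter that your young stage is still dividing across over half the blade. Deliver each strain at OD600 0.0002 in 10 mM MgCl₂ and compare initial counts. At 48 hours, take eight samples per age and strain, pooling four discs from different leaves per sample. Do this three times independently.

Estimate young minus mature mean log₁₀ CFU/cm² for each strain, with confidence intervals, and test the age × strain interaction. If only the mutant grows better in young leaves, your chapter should conclude that mature leaves have additional resistance which wild-type DC3000 overcomes.

Other groups have had mixed outcomes, so pilot both strains first to check the effect and set your replication.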